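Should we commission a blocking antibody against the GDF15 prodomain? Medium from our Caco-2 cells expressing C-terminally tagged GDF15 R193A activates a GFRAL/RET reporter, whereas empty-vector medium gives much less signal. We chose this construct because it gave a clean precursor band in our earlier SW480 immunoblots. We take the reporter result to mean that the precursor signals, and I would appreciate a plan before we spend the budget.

Hold the order until you have blotted that medium. R193A resists cleavage in SW480, yet Caco-2 still makes mature-sized protein from it, which could explain your signal. A second convertase motif at residues 209–212 is a possible, untested cause, so scan the entire precursor for arginines separated by two residues. Probe reduced vector, wild-type and mutant media from both lines for the tag, including after incubation with reporter cells. Divide the 12–15 kDa signal by itself plus the 35–40 kDa signal. Proceed only if activity persists where that fraction is negligible.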